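When a signal disappears, has the thing it reports disappeared too? Senescent cells, which have stopped dividing, are commonly identified by staining for a lysosomal enzyme. Bafilomycin can nearly abolish that stain, probably by disrupting the enzyme, while the cells otherwise still look senescent.

Similarly, importazole blocks entry into the nucleus, but can also lower the total amount of a tagged test protein, possibly by hindering its production from a plasmid. The weak nuclear signal then exaggerates the block. Each drug alters the means by which its effect is measured.

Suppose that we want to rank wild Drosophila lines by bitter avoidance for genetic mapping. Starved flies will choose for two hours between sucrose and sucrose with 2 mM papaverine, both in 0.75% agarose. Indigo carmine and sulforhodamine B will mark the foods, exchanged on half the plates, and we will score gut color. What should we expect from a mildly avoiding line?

Here too, the substance being tested has access to the marker. If it weakens that marker, real events go uncounted. Gut color corresponds to the stain or tag, although the resemblance cannot tell us which dye is vulnerable. That is known only by observation: papaverine food makes indigo carmine less visible over time, for unknown reasons.

Where papaverine is blue, its consumers can look unfed, and mixed feeders can look purely red. Expect the line to seem more averse and less willing to feed than it is. Averaging both arrangements only halves the error.

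Omit the swap. On every test plate, put sulforhodamine B at 0.5 mg/mL in the papaverine food and indigo carmine at 0.25 mg/mL in plain sucrose, alternating positions. Measure each line's dye preference separately with red sucrose against blue sucrose.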